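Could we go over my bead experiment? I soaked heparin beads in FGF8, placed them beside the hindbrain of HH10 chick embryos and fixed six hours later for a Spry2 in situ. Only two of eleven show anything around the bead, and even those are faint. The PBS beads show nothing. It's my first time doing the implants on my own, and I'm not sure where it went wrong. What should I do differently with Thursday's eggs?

My best bet is that the beads delivered too little FGF8, through poor contact or weak loading. Six hours is enough to induce Spry2, so keep that timing.

First, look at the normal Spry2 stripe at the midbrain-hindbrain boundary in your existing embryos. If it is strong, the in situ worked. If it is faint too, sort out the probe and detection before changing the implants. Then check where each bead ended up.

- If beads are missing, superficial or away from the neural tube, suspect placement, which is the usual difficulty when starting out. Open the vitelline membrane, cut a slit slightly smaller than the bead with a tungsten needle, and wedge the bead against the neuroepithelium. Add saline gently, away from the site, and check its position before sealing and again at fixation.
- If well-placed beads did nothing, suspect loading. Rinse them in PBS and remove nearly all the liquid, since carryover dilutes a small drop considerably. Soak in 2 to 5 µl of FGF8 at 0.5 to 1 mg/ml for one to two hours on ice in a humid dish. Leave them there until needed and rinse only briefly.
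- If you already loaded them that way, suspect the protein. Use a fresh aliquot and check that it is FGF8b, since FGF8a is much weaker.

On Thursday, aim for about ten FGF8 embryos and four PBS controls, using separate tools for the two bead types. Keep bead size and position consistent, preferably beside the anterior hindbrain but clear of the normal isthmic stripe, and compare with the unoperated side. Develop all the embryos together until that stripe is strong.

If you can, ask an experienced colleague to implant three or four beads from the same drop. If only theirs work, you just need practice with placement. If both sets fail despite good endogenous staining, replace the protein and beads.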